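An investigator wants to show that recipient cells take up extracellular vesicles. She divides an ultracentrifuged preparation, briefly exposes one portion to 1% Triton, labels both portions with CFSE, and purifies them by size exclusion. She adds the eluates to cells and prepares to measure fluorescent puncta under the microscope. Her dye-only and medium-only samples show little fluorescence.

Must the treated portion give dark cells?

No. Limited evidence shows that it can stay near the untreated level. Surviving vesicles or protein aggregates may carry CFSE through the column, and her other controls exclude neither.

How can she check it?

She should compare both eluates by particle counting, fluorescence and electron microscopy. Persisting bilayers indicate incomplete lysis, while fluorescent particles without them suggest aggregates.

What would persistent puncta allow her to conclude?

She could report cell-associated labeled material. The control would neither establish nor disprove uptake of intact vesicles.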